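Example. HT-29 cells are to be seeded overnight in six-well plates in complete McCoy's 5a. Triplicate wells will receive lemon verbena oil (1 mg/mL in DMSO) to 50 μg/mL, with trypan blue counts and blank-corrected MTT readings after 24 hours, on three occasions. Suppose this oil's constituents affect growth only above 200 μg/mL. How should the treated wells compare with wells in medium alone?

At 50 μg/mL the oil is fourfold below the concentration at which its constituents affect growth, so I expect nothing from the oil itself. But I need to check what goes in with it. Reaching 50 μg/mL from a 1 mg/mL stock is only a twentyfold dilution, or 100 μL of stock in a 2 mL well. That leaves the cells in 5% DMSO.

Is that enough to matter? Cultured cells generally tolerate about 0.1–0.5%, and growth effects commonly appear around 1–2%. Five percent is roughly 0.7 M, enough over 24 hours to slow HT-29 proliferation markedly and probably cause some rounding, detachment and death. The medium-only wells receive none. Subtracting an MTT blank removes background absorbance but cannot correct for an effect on the cells, and trypan blue counts will register the same solvent injury.

I therefore expect the treated wells to have clearly fewer viable cells and lower MTT readings than medium alone, probably with some increase in blue cells, on all three occasions. That would look like activity of the oil but would be caused by DMSO. I would prepare a 50 mg/mL stock and dilute it a thousandfold, giving 0.1% DMSO, and compare against wells containing the same 0.1%. Under those conditions, oil-treated, vehicle and medium-only wells should be essentially alike.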